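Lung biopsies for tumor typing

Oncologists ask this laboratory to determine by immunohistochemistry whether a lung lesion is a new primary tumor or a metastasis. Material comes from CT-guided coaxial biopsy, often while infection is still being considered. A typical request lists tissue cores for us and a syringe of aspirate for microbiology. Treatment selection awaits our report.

Typing requires tumor cells, so arrange the following with radiology beforehand.

1. Fix two or three cores in 10% formalin, since they remain the best single specimen.
2. Before the introducer comes out, aspirate through it with a 10 mL syringe, provided the patient is stable. This avoids another needle and often works when coring fails.
3. Keep the agreed microbiology volumes sterile and unfixed, because formalin prevents culture. Include tuberculosis PCR when relevant.
4. **Always fix the remaining aspirate in formalin for a paraffin cell block.** Despite its lower sensitivity, it picks up tumors absent from cores and can roughly halve missed cancers. Sending the whole syringe for culture loses those cells.
5. Accept malignancy in either preparation, and stain the block when cores are scant, because it can also support immunohistochemistry.
6. Recommend further investigation of suspicious lesions with negative pathology, even if organisms grow, since infection and cancer can coexist.
7. Audit block-only diagnoses as a share of all confirmed cancers. Evidence is limited, particularly for ground-glass lesions.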